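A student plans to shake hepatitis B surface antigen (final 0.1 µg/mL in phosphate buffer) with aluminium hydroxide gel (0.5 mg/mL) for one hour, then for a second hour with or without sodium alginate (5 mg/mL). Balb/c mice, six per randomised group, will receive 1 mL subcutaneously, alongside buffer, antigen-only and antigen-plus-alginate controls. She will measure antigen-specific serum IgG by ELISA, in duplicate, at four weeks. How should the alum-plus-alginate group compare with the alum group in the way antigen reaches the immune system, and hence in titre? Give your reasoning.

Let's start with where the antigen is after the first hour. Each dose holds 0.1 µg of antigen and 500 µg of gel, so we have a huge excess of surface. Hepatitis B surface antigen is a lipoprotein particle whose phospholipid phosphates exchange with hydroxyls on the aluminium, anchoring it at many points. The phosphate buffer competes for those sites and can loosen the binding, but this antigen also adsorbs to phosphate-rich aluminium adjuvants, so at this loading we expect most of it to be bound.

Now we add a tenfold mass excess of alginate. Could this polyanion strip the antigen off? That would be a serious worry for a protein held mainly by charge. To reverse our comparison, though, alginate would have to release much of the dose, and its carboxylates are weaker ligands for aluminium than the phosphates already attached. We should mostly get alginate coating the loaded particles, with the surplus staying in solution.

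Next we follow the injection. Alum alone attracts inflammatory cells, which take up particulate antigen and carry it to the draining nodes. With alginate, those particles sit in a more viscous medium that tissue calcium may weakly gel, so we expect somewhat slower dispersal and perhaps some extra innate stimulation. We shouldn't picture a sealed capsule, since the alginate is only 0.5% and no cross-linker was added. Alum also retains this antigen well already, which limits the gain from longer retention.

So we expect antigen to arrive mainly on alum particles in both groups, with coating and somewhat more prolonged delivery in the alginate group. Its four-week IgG titre should be comparable to or modestly higher than that with alum alone, and both should exceed antigen alone. A drop caused by displacement is unlikely.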